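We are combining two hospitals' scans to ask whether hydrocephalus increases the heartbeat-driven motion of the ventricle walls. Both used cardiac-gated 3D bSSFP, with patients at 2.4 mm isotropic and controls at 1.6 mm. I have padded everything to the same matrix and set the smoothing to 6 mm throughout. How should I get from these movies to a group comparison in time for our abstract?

A quick comparison could credit hydrocephalus with motion that comes from voxel size. Phase-based optical flow can overestimate displacement beyond approximately 1.8 mm, despite your padding and matched smoothing. It relies on intensity, so fluctuating voxels that straddle wall and fluid may register as extra movement, although this explanation is untested.

Collect patient scans at 1.6 mm, then run both groups with fixed settings. Before using any existing patient data, image a volunteer repeatedly under both protocols and check that they agree within repeatability. If they disagree, leave those data out, because no established correction exists.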